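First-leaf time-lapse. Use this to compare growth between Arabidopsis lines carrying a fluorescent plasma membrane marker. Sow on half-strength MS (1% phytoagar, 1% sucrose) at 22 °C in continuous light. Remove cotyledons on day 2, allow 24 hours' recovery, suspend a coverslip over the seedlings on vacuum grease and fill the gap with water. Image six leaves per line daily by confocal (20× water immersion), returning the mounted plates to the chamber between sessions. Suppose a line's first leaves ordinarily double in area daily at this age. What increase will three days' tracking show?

Three daily doublings would give an eightfold increase, provided the mounted leaf grows normally. The agar supplies water and minerals, and vacuum grease is essentially inert. Cotyledon removal wounds the seedling and takes away a food source, but sucrose and a day's recovery should keep that cost modest. One confocal session a day at low power is likewise unlikely to stop growth.

The water does more than provide an optical path. Because the plates return to the chamber still mounted, it keeps the shoot submerged for three days. Gases diffuse roughly ten thousand times more slowly in water than in air, and water holds roughly a thirtieth as much oxygen. The glass blocks exchange from above, while the grease obstructs the sides. Carbon dioxide supply falls, ethylene accumulates, and oxygen delivery to the dense, rapidly respiring apex is restricted. Continuous light offers limited relief, since little photosynthetic tissue remains, and sucrose cannot replace gas exchange. Young Arabidopsis leaf blades respond to such flooding by curtailing division and expansion. Even halving the relative growth rate would reduce eightfold to about 2.8-fold.

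Tracking will therefore probably show far less than an eightfold increase, with some early expansion followed by slowing or arrest. The exact figure cannot be predicted, and differences between lines could reflect submergence tolerance. The gap should instead be filled with gas-permeable perfluorodecalin, or the water and coverslip removed between sessions. Final leaf areas should then be checked against dissected, unmounted siblings.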